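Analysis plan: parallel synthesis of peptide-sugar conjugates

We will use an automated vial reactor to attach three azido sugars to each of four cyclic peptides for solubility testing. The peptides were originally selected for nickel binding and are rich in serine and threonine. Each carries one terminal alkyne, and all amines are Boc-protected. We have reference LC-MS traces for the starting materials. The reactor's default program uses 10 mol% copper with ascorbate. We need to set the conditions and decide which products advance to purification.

These peptides were selected to bind nickel, which warns that they may bind copper too. Protecting their amines leaves the hydroxyls and backbone amides available. Under the default program, peptide would exceed copper tenfold and could capture nearly all of it. We might then record a whole row of workable pairings as unreactive. Every preparative vial will therefore contain 2,2′-bipyridine from the outset.

1. Each vial will receive peptide at about 8 mM in DMF and two equivalents of azide, under argon.
2. We will premix copper(I) iodide with bipyridine and dispense 0.2 equivalent of each, followed by 0.4 equivalent of sodium ascorbate. These amounts are provisional.
3. We will sample for LC-MS after two hours at room temperature and heat slow reactions to 60°C.
4. A product will advance only if the alkyne peak has declined and a new peak matches the summed neutral masses of peptide and sugar, M. We will search near m/z M + 1 and (M + 2)/2.
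5. Confirmed conjugates will be purified on C18 using 10–90% acetonitrile in water with 0.1% TFA.
6. After checking on an aliquot that the sugar survives, we will deprotect in concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature and purify again.

For any stalled pairing, we will couple its azide to a simple alkyne with and without the peptide. Failure only with peptide will be read as probable catalyst trapping, and failure in both as a reagent or oxygen problem. Small follow-up reactions will compare a higher copper-bipyridine loading with THPTA and TBTA.

Support for the ligand is limited and differs between laboratories, so we will run one small ligand-free control per peptide. A benefit would not prove sequestration, because bipyridine could also protect copper(I) or accelerate the reaction.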